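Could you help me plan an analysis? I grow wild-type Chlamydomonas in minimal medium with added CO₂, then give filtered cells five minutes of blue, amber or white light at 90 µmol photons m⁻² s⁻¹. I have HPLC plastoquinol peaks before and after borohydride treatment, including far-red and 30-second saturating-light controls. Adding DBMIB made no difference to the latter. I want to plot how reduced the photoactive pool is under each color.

Make your main panel the reduced fraction of total plastoquinone, F, calculated as the untreated peak divided by the borohydride-treated peak. Mark both controls on it.

In a second panel, plot 100 × (F − F_ox)/(F_red − F_ox), label it an index, and let the axis extend past 100%.

It cannot be read literally as photoactive pool reduction. Your DBMIB check supports saturation over 30 seconds, but over five minutes stored plastoquinone probably joins in. Moderate light can then reduce about two-thirds of the total while the bright control reaches only half. Keep every such point uncapped.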